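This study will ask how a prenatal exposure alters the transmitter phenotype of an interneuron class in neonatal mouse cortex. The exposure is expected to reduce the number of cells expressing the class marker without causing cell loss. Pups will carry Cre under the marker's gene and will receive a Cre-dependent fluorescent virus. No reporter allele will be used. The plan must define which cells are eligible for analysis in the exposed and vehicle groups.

Eligibility will not require marker staining. Following prenatal valproate or poly(I:C), additional neonatal prefrontal neurons lack parvalbumin or cholecystokinin while containing the driver's Cre, possibly left over from earlier transcription. The virus can reach such cells, so a marker requirement could exclude the affected population.

To establish whether our exposure behaves similarly, we will collect about three pups per group at injection age. Cre protein will be stained together with marker protein and, in a separate series, with marker transcript. Our criterion for access is a stable Cre-positive total with a higher marker-negative proportion in exposed pups. Should Cre decline with the marker, we will move the injection earlier or adopt a permanent lineage label.

If the criterion is met, a pilot injection will confirm labeling, and Cre-negative littermates will provide the leak estimate. We will then deliver a fast-expressing virus at the age tested and count all labeled cells before phenotyping. Marker-negative cells will be retained, with only their excess over the vehicle group attributed to exposure.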